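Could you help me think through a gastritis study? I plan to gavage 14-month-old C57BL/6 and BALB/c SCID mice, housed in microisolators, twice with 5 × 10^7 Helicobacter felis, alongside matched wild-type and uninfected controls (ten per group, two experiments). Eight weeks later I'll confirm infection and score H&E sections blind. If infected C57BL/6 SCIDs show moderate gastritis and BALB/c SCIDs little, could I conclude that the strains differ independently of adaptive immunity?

Your inference depends on the SCIDs having no functional lymphocytes, and their age makes that doubtful. The scid mutation impairs receptor gene rearrangement without abolishing it, so occasional T and B cell clones arise and accumulate. By 14 months, many or most mice on these backgrounds are likely to be leaky, and not necessarily to the same degree. Microisolators won't prevent this.

Would a few clones be enough? H. felis gastritis is strongly driven by CD4 T cells, and eight weeks of persistent antigen gives a small population time to expand. Moderate gastritis in a SCID should itself raise that suspicion. Your pattern could simply be the familiar T cell dependent strain difference showing through. Uninfected controls cover spontaneous age-related inflammation, but neither they nor H&E scoring can exclude this.

So no, you could conclude that the strains differ, but not that the difference is independent of adaptive immunity. Use Rag1 or Rag2 knockouts on both backgrounds, aged if age matters to your question. If you must use these SCIDs, measure serum immunoglobulin and blood T cells before and after infection, stain stomachs for CD3, and include a CD4-depleted arm. A difference persisting without lymphocytes, at comparable bacterial loads, would support your claim.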